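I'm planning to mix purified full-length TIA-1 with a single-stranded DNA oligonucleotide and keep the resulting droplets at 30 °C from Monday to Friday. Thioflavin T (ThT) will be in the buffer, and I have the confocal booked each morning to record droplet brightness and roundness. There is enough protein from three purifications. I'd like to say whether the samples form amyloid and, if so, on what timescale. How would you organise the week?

Build the week around a plate reader, and book an electron microscope too. These droplets take up ThT when fresh, and they keep their shape and apparent brightness while the sample forms fibrils. Your morning images could therefore look identical all week in a sample that has made amyloid. Counting stained droplets would also mislead you, since even a variant with no detectable fibrils gives droplets that stain.

1. On Monday, set up wells from each purification, along with a blank containing ThT and DNA. If you can get it, include TIA-1 lacking residues 336–360, which condenses but lacks the fibril core.
2. Record whole-sample fluorescence from the moment of mixing. This is the measurement that answers your timing question.
3. Prepare negative-stain grids from fresh material on Monday and from aged material at the end, and compare them for new fibrils.
4. For each curve that climbs clearly above the controls and levels off, find when it passes halfway from baseline to plateau. Report that time and its spread across purifications. A curve with two phases gets two half-times. Avoid describing this as the time when half the protein has converted.
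5. Keep the first and last confocal sessions, using identical, non-saturating settings. The pictures document appearance, but neither brightening nor loss of roundness should be among your requirements for amyloid.
6. For a further check, seed parallel wells with preformed fibrils of the core peptide. Seeds markedly shorten the half-time of the full-length protein and do not convert the deletion variant.

Should fluorescence and electron microscopy disagree, use another assay before deciding. If the bulk signal rises and the grids show new fibrils, report that the sample formed amyloid and quote the half-time. Make the claim about the sample as a whole, since the curve cannot place fibrils inside or outside the droplets.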